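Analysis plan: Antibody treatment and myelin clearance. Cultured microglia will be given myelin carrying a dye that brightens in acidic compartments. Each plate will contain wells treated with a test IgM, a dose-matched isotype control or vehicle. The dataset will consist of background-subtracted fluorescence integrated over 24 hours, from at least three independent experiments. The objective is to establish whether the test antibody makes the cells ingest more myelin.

The primary comparison will be test/vehicle. Control IgM can itself reduce uptake, so test/isotype alone could label an inactive antibody a stimulator. Evidence for this suppression is limited, and isotype/vehicle will measure it in our cultures.

All three ratios will be calculated per experiment and reported with confidence intervals derived from their logarithms. We will conclude that uptake increased only if the test/vehicle interval lies wholly above 1, and that the increase is specific only if the test/isotype interval does too. If test/isotype alone passes, stimulation will be recorded as unproven.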